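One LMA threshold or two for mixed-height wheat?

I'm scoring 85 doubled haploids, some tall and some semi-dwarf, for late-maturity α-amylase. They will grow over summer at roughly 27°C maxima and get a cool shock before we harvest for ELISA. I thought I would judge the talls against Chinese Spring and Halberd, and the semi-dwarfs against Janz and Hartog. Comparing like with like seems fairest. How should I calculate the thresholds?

Use a single threshold, taken from Janz and Hartog. Splitting by height risks giving your talls an easy pass. Chinese Spring and Halberd were classed as resistant without cooling, and wheats with their kind of resistance, at LMA-1 on 7B, can turn positive when shocked in summer. All that inflation would land on your tall group.

Janz and Hartog generally hold up, but make them prove it each time. Grow several pots of each control with and without cooling, including a susceptible of each height. If either negative rises appreciably, or the shocked susceptibles don't separate clearly, redo the run. Otherwise, log the optical densities of the shocked negatives and take mean + 3 SD. That is a rule of thumb to validate, and talls just over it merit another test.

Your ranking may also differ from a winter one. Warm conditions suppress LMA in unshocked semi-dwarfs but can magnify the shock response. Recheck summer-only failures unshocked at 22–23°C days and 15°C nights.

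Experience elsewhere is mixed, so see what cooling does to your own tall standards.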